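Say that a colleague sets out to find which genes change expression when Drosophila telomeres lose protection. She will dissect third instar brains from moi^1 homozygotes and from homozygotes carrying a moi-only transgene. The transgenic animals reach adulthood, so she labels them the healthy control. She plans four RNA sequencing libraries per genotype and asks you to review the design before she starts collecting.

The control needs to change before any libraries are made. Moi and dTgs1 work independently but come from one transcript, and moi^1 homozygous brains contain roughly half the dTgs1 of heterozygous brains. Adding moi restores survival while leaving that shortage. Both of her groups would be low in dTgs1, so her comparison would not be against a healthy brain.

1. Make the healthy control with the full moi-dTgs1 genomic fragment driven by the tubulin promoter. This is the change that matters most. Leave both coding sequences intact, since a catalytically dead dTgs1 does little for the remaining adult defects. Flies are viable with either one or two copies of the complete construct.

2. Document dTgs1 in the genotypes to be sequenced, with heterozygotes as the reference. Blot 10 to 15 brains per sample in three independent experiments. Use custom rabbit anti-dTgs1 serum and HRP secondary at 1:5,000 each, and HRP-conjugated anti-actin at 1:100,000. Divide the band near 60 kDa by actin, then divide by the same ratio in the reference.

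3. Record larval movement with genotypes concealed. Count third instar contractions per minute on 1% agarose, taking ten measurements from each of 10 to 12 larvae per genotype. The complete construct improves the sluggish movement left by moi alone.

4. Score adult siblings before throwing any away. With moi alone, expect about one in five to show faulty wing expansion and ptilinum retraction. The complete construct makes these defects much rarer, and discarding malformed flies would conceal the difference.

5. Collect stage-matched brains and process the genotypes together. She can keep the moi-only line as a third group, labeled as having Moi restored and dTgs1 still low. It will help her avoid attributing every difference between mutant and healthy brains to telomeres.

She should sequence with the two-gene rescue as her healthy control.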